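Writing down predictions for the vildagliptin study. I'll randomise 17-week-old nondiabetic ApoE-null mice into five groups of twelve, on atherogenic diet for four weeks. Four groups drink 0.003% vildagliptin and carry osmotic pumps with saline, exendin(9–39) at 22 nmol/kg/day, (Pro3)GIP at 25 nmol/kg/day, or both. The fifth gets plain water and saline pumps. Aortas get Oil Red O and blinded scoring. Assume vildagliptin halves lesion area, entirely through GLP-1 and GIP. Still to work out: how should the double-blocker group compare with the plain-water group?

Let's set plain-water lesion area at 100 and vildagliptin alone at 50. The drug preserves active GLP-1 and GIP, and we are assuming that these account for all its protection, so blocking both receptors should take us back towards 100.

Does everything else cancel? The plain-water mice retain their normal incretin signalling, whereas the blockers can oppose that as well as the drug's increment. If basal signalling protects the aorta, or the peptides do harm of their own, we could overshoot. To mimic full reversal independently, though, the blockers would have to roughly double lesion area in four weeks. Basal active incretin levels are low, these mice are nondiabetic, and a modest loss of glucose tolerance should add little to disease driven by severe hypercholesterolaemia. We are also giving modest doses of competitive blockers against raised agonist levels, which is unlikely to silence the receptors completely. A small overshoot is possible, but we have little reason to predict a large one.

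That competition raises the opposite concern, incomplete blockade, especially as (Pro3)GIP can be a partial agonist at mouse receptors. Each mouse receives roughly 0.6 nmol of each peptide daily, continuously, against active hormones in the picomolar range. We cannot calculate occupancy from that, but we only need to offset a rise of roughly two- to threefold. Even if a fifth of the protection survived, we would land near 90, which would be hard to distinguish from 100 with twelve mice. Surgery and pump burden are shared by all groups.

We should predict that the double-blocker group has about the same lesion area as the plain-water group, roughly twice that with vildagliptin alone, with the single-blocker groups probably in between. A clear excess over plain water would be the reason to test the blockers without vildagliptin.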